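Does the top score always mark the best candidate? To find neurons that excite one another, analysts score how well one cell's activity predicts another's. But predicting silence earns points too, so unconnected pairs can fill the top ranks until negatively correlated ones are removed. A ranking rewards everything that raises its score, whether intended or not.

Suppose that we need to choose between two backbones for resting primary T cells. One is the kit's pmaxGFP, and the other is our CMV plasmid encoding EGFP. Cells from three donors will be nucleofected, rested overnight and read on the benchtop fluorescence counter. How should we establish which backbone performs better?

The counter's percentage can likewise be earned in two ways: by reaching more cells, or by making each easier to see. A brighter protein would supply the unintended points, and its backbone would get the credit. Unlike the neuron pairs, these extra counts carry no sign that lets us filter them afterwards.

Even pmaxGFP's close relative TurboGFP lowers brightness and percent positive when substituted for the kit reporter. That doesn't establish the direction or size for EGFP in T cells, so match the reporters and measure it.

1. Put our EGFP, with its translation start context, into the kit backbone.
2. Deliver this and both originals at equimolar doses, with a nonfluorescent plasmid for the threshold.
3. Compare percentage and intensity within each donor and day.
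4. Estimate the reporter effect from the two kit-backbone plasmids, and choose the backbone from the two EGFP plasmids.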